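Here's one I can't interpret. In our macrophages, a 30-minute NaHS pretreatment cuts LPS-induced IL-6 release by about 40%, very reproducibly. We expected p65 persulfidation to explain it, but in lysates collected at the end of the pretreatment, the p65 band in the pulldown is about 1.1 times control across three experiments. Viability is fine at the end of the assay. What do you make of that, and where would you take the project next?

I'd trust the IL-6 result and treat p65 as unsupported so far. A ratio of 1.1 is effectively no change in a pulldown, and my best bet is that sulfide acts elsewhere, such as upstream signaling or mitochondrial metabolism.

The flat result may also extend beyond p65, since a brief NaHS pulse can leave persulfidation as a whole essentially unchanged. This varies between labs and cell types, so measure total persulfidation in your macrophages after vehicle, NaHS and Na₂S₄. If only Na₂S₄ raises it, your pretreatment isn't causing broad persulfidation, though rare sites could still respond.

There are two good reasons not to discard p65 yet. You sampled before LPS, and sulfide needs an oxidized cysteine or an oxidant to form a persulfide, so the modification might appear only after stimulation. A whole-protein pulldown can also mask a change at one site, such as Cys38, or in the small nuclear pool. Check that the assay can show an increase at all, using polysulfide-treated lysate and a DTT-treated negative control.

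Next, I'd locate the block with one time course of vehicle and NaHS, each with and without LPS. Collect at 0, 15, 30 and 60 minutes for IκBα, phospho-p38, nuclear p65 and the pulldown, then at 2 to 4 hours for IL-6 and TNF mRNA. Keep NaHS plates separate, because H₂S gas reaches neighboring wells.

If IκBα degradation or nuclear entry is reduced, look at IKK, or nearer TLR4 if p38 is affected too. If p65 enters normally but IL-6 mRNA falls, do p65 ChIP at the IL-6 promoter. A fall in IL-6 with TNF spared would point toward IκBζ, C/EBPβ or Nrf2. If the mRNA is unchanged, look at translation and secretion, and measure ATP shortly after dosing, since sulfide can inhibit respiration without killing cells.

I'd also compare the effects of fresh Na₂S and a polysulfide on IL-6, because NaHS often contains polysulfides that could be the active species. If the effect survives washing out the donor before LPS, that favors a lasting change in the cells.

I'd only invest in Cys38 mass spectrometry or a C38S rescue if those results point back to p65, bearing in mind that the mutation can itself alter DNA binding. Otherwise, run persulfide proteomics at the earliest time the responses diverge, provided a pilot shows that NaHS raises persulfidation by then, and include a polysulfide control.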